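What happens when a control does something? To measure protein accumulation around the spindle of a worm embryo, microscopists may divide by the signal from fluorescent dextran. For unknown reasons, dextran also builds up there once the nuclear envelope opens, and the ratio can make real accumulation vanish.

In optogenetics, control mice receive light but lack the protein that responds to it. Illumination during a maze's delay and test can nevertheless remove their preference for an unfamiliar arm, possibly by distraction, leaving no deficit to detect. The mechanisms differ, but each control reproduces the very result being looked for.

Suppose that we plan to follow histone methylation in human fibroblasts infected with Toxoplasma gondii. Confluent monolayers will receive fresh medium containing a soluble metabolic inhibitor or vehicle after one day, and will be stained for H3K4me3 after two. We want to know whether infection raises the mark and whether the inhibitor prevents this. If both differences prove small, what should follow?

Every culture in this design is handled in a way that could influence the readout. If shared handling does part of a treatment's work, the remaining contrast shrinks. Feeding most resembles the light in the maze, since it reaches both groups and may consume the available range. We could wrongly abandon both hypotheses. Whereas dextran needs replacing, the vehicle control can stay, with its delivery changed.

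In Chlamydia-infected HeLa cells, a medium change at 24 hours partly suppresses hypermethylation at 48, possibly by replenishing demethylase cofactors. Toxoplasma may behave differently, so the next experiment should test this.

Set up untouched, fresh-medium-only, vehicle and inhibitor wells, with and without infection. Give solvent or inhibitor in about 100 µL of medium borrowed from the same well. If feeding masks a phenotype, the infection's effect should be larger in untouched wells than in refed ones. Check that vehicle wells preserve that effect before assessing the inhibitor.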